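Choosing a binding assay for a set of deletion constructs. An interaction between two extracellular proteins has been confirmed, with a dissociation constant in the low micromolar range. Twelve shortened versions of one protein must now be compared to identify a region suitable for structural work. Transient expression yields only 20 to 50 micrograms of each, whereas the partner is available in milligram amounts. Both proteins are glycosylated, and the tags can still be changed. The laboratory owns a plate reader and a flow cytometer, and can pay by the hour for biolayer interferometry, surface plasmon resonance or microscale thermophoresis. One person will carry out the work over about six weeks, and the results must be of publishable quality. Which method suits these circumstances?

I would use surface plasmon resonance, capturing the deletion constructs and flowing the partner over them. Each surface needs only about a microgram of scarce protein, and equilibrium analysis suits the fast dissociation typical of micromolar interactions.

1. Give all constructs, including the full ectodomain, Avi and His tags at the membrane-proximal end. Coexpress with secreted BirA and purify on nickel resin, allowing three weeks including cloning.
2. Gel filter the partner shortly before use. Avoid Fc fusions, because dimers and aggregates inflate apparent affinity.
3. Capture a few hundred response units on streptavidin, with an unrelated biotinylated glycoprotein as reference. A regenerable biotin capture chip lets you run the whole panel.
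4. Screen at ten times the known Kd, then titrate binders through eight concentrations spanning 0.1 to 10 times their Kd and fit the plateaus. Budget three to five instrument days.
5. Repeat the key constructs from independent preparations, and check them by gel filtration or thermal unfolding, since lost binding can mean misfolding.

Biolayer interferometry is a good substitute if it is much cheaper and the partner is large enough to give a clear signal. If money is tight, screen on plates or beads with multimerised partner and take the best three to SPR. If you are truncating a homodimer, take the negative single domains too, since a domain can fail on plates yet bind with near-intact affinity on the chip. Thermophoresis is mainly worth trying if immobilisation disrupts binding, as labelling adds optimisation.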